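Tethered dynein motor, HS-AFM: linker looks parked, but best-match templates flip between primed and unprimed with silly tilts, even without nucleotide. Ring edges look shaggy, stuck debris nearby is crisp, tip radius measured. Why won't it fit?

My best bet is that the whole motor is rocking or swivelling on its tether while you scan. Each line catches a different pose, so no rigid template matches. Shaggy edges outweigh the linker, and the fit compensates with tilts and state changes. Crisp debris argues against a bad tip or vibration, and nucleotide-free dynein should stay essentially unprimed.

To check, disable the slow axis and repeatedly scan one line across the ring, then across debris. If only the ring's edges jump, it's moving. If raising the setpoint calms it, the tip is pushing it, so work near 90% of a 1 to 2 nm free amplitude.

Otherwise, hold the ring more firmly with a shorter tether, a second attachment away from the linker, or lightly aminosilanised mica. A smaller, faster scan helps, but probably won't outrun the wobble.

For existing movies, restricting tilts alone probably won't stop the flips. Simulate images line by line from molecular dynamics snapshots of both states, jittering each line's pose until edges are at least as shaggy as yours. Include both ring faces, since a linker hidden underneath makes the states hard to distinguish. Train a classifier and denoiser on these and their clean counterparts (a million or more pairs, a few GPU-days). Assign the state first, then fit only that state's orientation to the denoised frame. Leave near ties unassigned, and align and average similar frames.

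This may not transfer to dynein, so before trusting any transitions, confirm that nucleotide-free and ATP plus vanadate controls separate as unprimed and primed. If they don't, even when immobilised, the images lack the necessary detail, and a bulky linker tag or FRET would be a better readout.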